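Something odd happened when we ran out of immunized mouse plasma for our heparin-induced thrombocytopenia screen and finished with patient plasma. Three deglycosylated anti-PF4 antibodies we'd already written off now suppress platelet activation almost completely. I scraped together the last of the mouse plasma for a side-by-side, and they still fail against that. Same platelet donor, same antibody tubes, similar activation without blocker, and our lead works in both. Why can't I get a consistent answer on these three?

Your answer is consistent: these three block the patient's antibodies and don't block the mouse's. The likeliest reason is that the two plasmas recognize different sites on PF4. Immunized mice need not target the epitopes that dominate human disease, so your three probably cover a site this patient depends on, while your lead covers a shared site or disrupts the complexes. Since patients are who you want to treat, the mouse screen may have been discarding good candidates.

Two other explanations are worth checking. The mouse antibodies may be more abundant or avid, which similar activation can hide if the assay is at its plateau. In that case, more blocker or less plasma should restore inhibition. Less likely, mouse PF4 carried in with the plasma could form complexes that only your lead recognizes. Testing binding to mouse PF4 would address that without any plasma, and purifying the IgG would largely remove the problem.

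I'd reinstate all three and test them against five to ten individual, functionally confirmed patient plasmas, because one sample may be unusual and pooling hides differences. Dilute each to give about 70 to 80% of its maximal activation, then titrate the blockers from roughly 1 to 100 µg/mL. Include your lead, a deglycosylated isotype control and each blocker alone. Activation should appear at 0.1 to 0.3 U/mL heparin and disappear with 100 U/mL or the FcγRIIA blocker IV.3. Confirm the results with a second platelet donor.

For a quick test of the mechanism, run a competition ELISA on PF4 and heparin complexes, using detection that doesn't see your blockers. The three should reduce patient IgG binding. If they cover only some patients, try them in pairs or with the lead.

I wouldn't immunize more mice just to resolve this. Put the effort into rescreening your other rejects against patient plasma, and ask a diagnostic laboratory about leftover samples or plasma exchange waste, which can supply large volumes.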